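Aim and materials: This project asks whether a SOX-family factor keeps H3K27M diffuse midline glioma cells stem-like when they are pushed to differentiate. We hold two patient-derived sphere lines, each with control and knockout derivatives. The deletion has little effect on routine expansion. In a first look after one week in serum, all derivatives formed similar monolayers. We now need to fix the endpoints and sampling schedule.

We will maintain cultures in serum through the die-off and take floating sphere counts at weeks four to five as the primary endpoint. Early attachment is common to both genotypes, whereas later regrowth can be confined to controls.

1. Setup. We will use cells with no serum history, because acquired resistance takes about ten weeks to fade. Since resistant cells are rare, each uncoated T25 will receive one million dissociated cells in DMEM/F-12 with 10% FBS, lacking B27 and growth factors. Matched flasks will stay in stem medium.

2. Maintenance. We will exchange half the medium twice weekly, return floating cells and avoid passaging. This schedule is reasonable but unoptimized. Extensive death will not be grounds for stopping.

3. Counting. Flasks will be imaged weekly, and a control pilot will fix the scoring day. We will count ten random fields per flask in three independent experiments. Total spheres equal the field mean multiplied by flask area divided by field area.

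4. Expression. Dedicated flasks will supply RNA at baseline, day 3 for early effects, and week 10. At week 10, spheres and adherent cells will be assayed separately for target protein, OLIG1 and FN1. Adherent controls can silence the factor, so mixing fractions or losing floaters would mask the contrast.

5. Recovery. At weeks eight to ten, each fraction will be replated into both media, with viability and sphere formation followed for about a month. Knockouts may recover late or never.

6. Origin. We will repeat the assay on 10 to 20 cultures expanded from one to three cells each. Regrowth in nearly all controls would favor plasticity over a pre-existing subclone.

7. Specificity. A guide-resistant copy will be restored, though rescue may be incomplete. Poor knockout growth in stem medium would suggest general unfitness.

The supporting evidence covers few lines, and the assay has not been compared with early limiting dilution. Any line whose controls produce no spheres after a few months will be reported as uninformative.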